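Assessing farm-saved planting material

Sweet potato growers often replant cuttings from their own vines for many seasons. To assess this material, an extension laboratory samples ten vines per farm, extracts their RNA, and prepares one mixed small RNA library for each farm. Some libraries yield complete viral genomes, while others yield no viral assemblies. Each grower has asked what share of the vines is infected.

Most analysts would begin with a dilution calculation, dividing the strongest viral signal by ten and concluding that even one infected vine would be obvious. However, dilution is only one influence on the signal. Virus concentration and host silencing also vary, and equally infected batches can differ by several orders of magnitude. A deeply sequenced batch may appear clean when most or all of its vines carry virus.

Use the assemblies, together with regional records, to choose RT-PCR targets and check primers. Assay every farm's pool for every target, particularly where sequencing found nothing. Support the results with positive and negative controls, product sequencing, and re-extraction of unexpected positives. For each pool that amplifies, test RNA reserved from its individual vines. If x of n vines are positive, report x/n with a binomial confidence interval.

Without these assays, tell the grower that sequencing did not detect virus and that the infected share is unknown. Evidence on how often such misses occur is limited and may not carry between crops, so laboratories should tally them in their own material.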